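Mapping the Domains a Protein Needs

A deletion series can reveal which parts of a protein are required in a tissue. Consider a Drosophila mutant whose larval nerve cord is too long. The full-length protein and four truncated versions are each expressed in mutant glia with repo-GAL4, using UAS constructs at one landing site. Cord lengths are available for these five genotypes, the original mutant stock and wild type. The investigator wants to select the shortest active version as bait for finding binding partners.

Most people would first discard every construct that leaves the cord as long as in the original mutant. This can eliminate active proteins, because the construct groups also carry the driver. repo-GAL4 is a lethal insertion in the glial differentiation gene repo, and a single copy can add nearly half to a mutant cord's length. A truncation that removes this much length would appear inactive. The effect is not established across mutants, so measure it in the stock at hand.

1. Raise mutants with the same driver chromosome and imaging reporter but no rescue construct. Call their mean D.
2. Subtract the original mutant mean from D to estimate the driver's effect.
3. For each construct with mean R, calculate D − R and its confidence interval.
4. Compare constructs by the fraction rescued, (D − R)/(D − W), where W is the wild-type mean.

Choose the shortest version whose rescue is clearly positive and approaches that of the full-length protein. Partial rescue may only correct the driver's contribution, so confirm the choice with an independent driver.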